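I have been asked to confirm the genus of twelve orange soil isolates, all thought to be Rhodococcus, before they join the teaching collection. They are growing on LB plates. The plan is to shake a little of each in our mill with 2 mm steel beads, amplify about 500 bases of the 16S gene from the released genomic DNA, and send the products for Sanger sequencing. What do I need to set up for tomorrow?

Rhodococcus and steel beads make me pause, because that pairing is a poor way to get RNA. Beads of this size seldom give preparations with visible 23S and 16S bands. For an expression experiment I would give the cells an hour at 37 °C in 40 mg/mL lysozyme and then use an RNA Solo column.

But my template is genomic DNA. The 16S in this job is the gene, and I need only enough copies of a short stretch to start a PCR. Most of the cells can stay unbroken, the DNA can be sheared, and the state of the RNA has no bearing on the answer. The mill is a reasonable choice.

Here is the order of work.

1. I will pick a well-separated colony of each isolate into 100 µL of sterile TE, since a mixed pick could give overlapping sequence traces.
2. I will add clean beads, and prepare one extra tube with only beads and buffer to reveal any contaminating DNA.
3. I will run the mill on our usual bacterial setting, spin down the debris and move the supernatants to fresh tubes.
4. I will put 1 µL of each into a 25 µL PCR with our standard 16S primers, alongside the extraction blank, a water control and a known bacterial DNA.
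5. I will look for a single product of the expected size on a gel, with nothing in either negative control. If an isolate gives no product, I will try a tenfold dilution, because crude lysates can inhibit PCR.
6. I will clean up the products, have them sequenced in both directions, and compare the trimmed reads with type-strain sequences, reporting to genus level.

None of this calls for a change of plan. I am booking the bead mill for the morning.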